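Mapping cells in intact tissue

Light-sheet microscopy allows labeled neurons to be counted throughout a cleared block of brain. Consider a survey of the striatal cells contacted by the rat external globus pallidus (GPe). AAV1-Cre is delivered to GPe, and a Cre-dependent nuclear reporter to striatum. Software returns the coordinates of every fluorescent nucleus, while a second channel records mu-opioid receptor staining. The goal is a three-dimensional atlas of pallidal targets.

Before building the atlas, establish which way the virus traveled. AAV1 moves retrogradely as well as across synapses, and striatum projects heavily to GPe. Neither better imaging nor projection size can separate these routes. Indeed, AAV1-Flpo at 7 × 10^12 vg/mL seems to mark mostly postsynaptic cells in this rat pathway.

Position can separate them, because pallidal boutons are roughly five times denser in matrix than in striosomes, whereas neurons projecting to GPe favor neither.

Prepare reference animals with anterogradely labeled GPe axons, verifying that the boutons contain VGAT rather than VGluT1 or VGluT2. Give others 5% FluoroGold in GPe at least four days before perfusion. These brains can be sectioned conventionally.

Use the receptor channel to outline striosomes, pairing each with an equal volume of neighboring matrix inside the reporter's spread. Compute matrix/(matrix + striosome) per animal. A value near FluoroGold's suggests retrograde labeling, while a strong shift toward the boutons supports an atlas of putative recipients. Laboratories report mixed outcomes, so run this comparison with your own vector.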